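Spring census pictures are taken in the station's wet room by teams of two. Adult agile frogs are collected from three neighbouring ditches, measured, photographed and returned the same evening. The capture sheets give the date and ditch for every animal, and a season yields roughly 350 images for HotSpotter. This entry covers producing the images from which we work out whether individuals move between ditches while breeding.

1. Wash the frog in a separate bath, because grit obscures markings.
2. Cover it briefly with clean, bubble-free, amphibian-safe water in a plain, shallow tray. This is essential because water suppresses sheen and the shadows of muscles and skin bumps. Those shadows persist on blotted, shaded frogs and generate false matches.
3. Throughout the dip, have your partner hold the ankles and gently bring the legs backwards, never twisted or fully straight. This displays the same leg bands at every capture, provided fingers stay off them.
4. Photograph perpendicular to the back through calm water, under an umbrella and without flash, to avoid distortion and reflections.
5. Apply the clearest saved exposure curve to the best shot, since frogs lighten and darken.
6. Select the entire body and legs in a common orientation, so that no pattern is lost.
7. Calculate the fraction of confirmed recaptures ranking worse than 1, 10 and 20 in the full database. The procedure has had little validation, so let these fractions set how many candidates you review.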